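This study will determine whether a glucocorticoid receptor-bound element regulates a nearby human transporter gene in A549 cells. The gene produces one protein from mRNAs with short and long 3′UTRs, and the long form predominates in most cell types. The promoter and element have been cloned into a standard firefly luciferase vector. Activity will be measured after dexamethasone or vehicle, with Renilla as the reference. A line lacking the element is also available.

Luciferase activity reflects both transcription and 3′ end processing. Because the vector's SV40 polyadenylation site is almost fully efficient, it would conceal any benefit to cleavage.

We will therefore compare four native-promoter constructs at equimolar doses. Proximal-site constructs will carry about 100 base pairs, including flanking processing elements, in place of the entire SV40 site.

| Polyadenylation site | Without element | With element |
|---|---|---|
| SV40 | A | B |
| Gene's proximal site | C | D |

For each treatment, normalized activities will yield the transcriptional effect, B/A, and the processing effect, (D/B)/(C/A). Net output, D/C, will accompany them, since declining B alone raises the processing estimate.

Precedent is sparse, so attributing a gain to cleavage will require less read-through from linearized plasmids, unchanged decay under actinomycin D, and an unchanged start site by 5′ RACE.

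Parental and deletion cells will be compared under both treatments for total mRNA and long-isoform fraction. Stable total mRNA will not count as evidence of inactivity, nor will reporter gains be taken to imply more endogenous protein.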